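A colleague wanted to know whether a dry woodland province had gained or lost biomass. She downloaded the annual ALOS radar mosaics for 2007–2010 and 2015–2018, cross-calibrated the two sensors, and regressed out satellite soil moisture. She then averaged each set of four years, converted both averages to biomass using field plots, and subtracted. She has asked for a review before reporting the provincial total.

I would rebuild the averages first. Mosaics join paths from different dates, and an offset of 0.5 dB over eight years mimics about 1.5% annual backscatter change, enough to swamp the regional trend. Her regression may leave such stripes, probably partly because the provider has already adjusted the paths. Averaging merely dilutes them.

She should let the change data identify the bad acquisitions. At one hectare, in linear power, calculate 100 × (late − early) / (early × years elapsed) for all 16 year pairs. Within windows 240 km across track by 90 km along, segment each map by days between acquisitions. For each segment, find both outer quartiles and the fraction of wooded pixels exceeding the all-pair median change. Flag segments with any statistic outside the window's 10th–90th percentiles.

Move the window in thirds, masking areas flagged in most of their windows. Then weight each year by its surviving pairs at each pixel, convert, subtract, and divide by the similarly weighted interval.

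The improvement over regression is unquantified, so she should confirm that path edges fade while known clearings remain.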